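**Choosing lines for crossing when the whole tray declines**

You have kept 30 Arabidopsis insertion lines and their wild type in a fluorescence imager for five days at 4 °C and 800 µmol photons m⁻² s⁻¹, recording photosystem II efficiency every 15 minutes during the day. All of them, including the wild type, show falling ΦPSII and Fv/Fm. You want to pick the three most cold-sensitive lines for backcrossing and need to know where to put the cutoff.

**Possible cause.** Each reading fires a saturating pulse, and measuring chilled plants more often than hourly can substantially inhibit them. The pulses add very little light, but they may flood the electron carriers while carbon fixation and repair are slow. The result resembles cold injury, so any cutoff could select lines that tolerate measurement poorly. The evidence is preliminary, and the threshold, size and mechanism are unknown.

**Remedy.** Repeat the screen at 60-minute intervals before crossing anything.

1. Bring the light up in stages, allow a day of acclimation, and record one warm day before cooling.
2. Record Fo and Fm before each dawn. Calculate Fv/Fm = (Fm − Fo)/Fm.
3. Record F′ and Fm′ hourly in the light. Calculate ΦPSII = (Fm′ − F′)/Fm′ and nonphotochemical quenching, NPQ = Fm/Fm′ − 1. Using that morning's Fm leaves out quenching that lasted overnight.
4. If you need NPQ components, follow each reading with two minutes of darkness and another pulse to get Fm″. Longer darkness may itself cause stress. Fast NPQ is Fm/Fm′ − Fm/Fm″, and slow NPQ is Fm/Fm″ − 1. The slow part includes zeaxanthin-related quenching and chloroplast movement as well as photoinhibition.
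5. Give matching plants the same cold and light, but pulse them only before dawn. Compare Fv/Fm daily and ΦPSII once at the end. Lengthen the interval if the hourly plants fall behind.
6. If the screen takes several runs, put reference lines in each and estimate the variance due to run and genotype. Avoid selecting on a trait dominated by run.

Choose lines that still do worse than the wild type under the checked schedule. Return to 15-minute readings only if a full five-day pilot with your own pulse settings shows no penalty.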